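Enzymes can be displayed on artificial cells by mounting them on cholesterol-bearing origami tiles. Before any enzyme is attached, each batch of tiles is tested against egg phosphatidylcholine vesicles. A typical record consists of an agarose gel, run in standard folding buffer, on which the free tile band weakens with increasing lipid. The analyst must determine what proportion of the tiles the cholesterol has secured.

Folding buffer contains magnesium, which itself attaches DNA to lipids. Supplementary NaCl is an unreliable remedy because it dissipates after loading. Instead, exclude magnesium from tiles, vesicles, gel and running buffer. Wash the tiles into 50 mM HEPES, 500 mM NaCl, pH 7.6, and prepare vesicles likewise. Separate the mixtures in ice-cooled 0.5× TAE, and calculate binding as 1 − I/I₀ from free-band intensities with (I) and without (I₀) lipid. Success varies among laboratories, so verify folding microscopically and require that unmodified tiles show no shift at the highest lipid concentration.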